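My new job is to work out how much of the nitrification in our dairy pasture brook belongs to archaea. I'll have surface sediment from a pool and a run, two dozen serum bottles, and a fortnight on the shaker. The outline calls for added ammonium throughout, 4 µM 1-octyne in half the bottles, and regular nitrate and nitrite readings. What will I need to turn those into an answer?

The obvious move is to call whatever forms under octyne archaeal. But bacterial ammonia oxidizers keep multiplying at that dose in shallow stream slurries, so I'd overcount archaea, and topping up won't rescue me. I therefore need starting and final DNA from both treatments for bacterial amoA qPCR. If copies rise only without octyne, I can reasonably subtract. If they rise nowhere, I'll keep incubating. I expect them to rise in both, so my results column will read "octyne-resistant nitrification" unless the counts show that octyne stopped the bacteria.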